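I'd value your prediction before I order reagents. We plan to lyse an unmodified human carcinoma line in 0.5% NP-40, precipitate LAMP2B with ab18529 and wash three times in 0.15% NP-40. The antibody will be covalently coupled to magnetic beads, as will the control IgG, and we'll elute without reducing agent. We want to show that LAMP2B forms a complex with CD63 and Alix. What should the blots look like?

Antibody chains obscuring CD63 would be the usual fear, but covalent coupling and nonreducing elution should keep that small.

I'd think instead about asking an antibody to discriminate between proteins that differ only in a short, related stretch. Any of the other protein that it picks up arrives with its own associates. They give bands that are repeatable and absent from the negative control, just as real partners would.

I therefore expect faint CD63 and Alix bands and a clean IgG lane, and I wouldn't take them as showing your complex. Ab18529 pulls down substantial LAMP2A, probably by recognising its tail, and LAMP2A holds on to both proteins in your buffers. This is known only qualitatively, from one human line, so I can't predict the amount with your lot. Nor does it exclude real binding to LAMP2B.

Add anti-LAMP2A ab18528 to your order. Precipitate equal portions with each antibody, and probe both eluates for both isoforms, CD63 and Alix. Using unsaturated bands on the same blots, divide each partner's signal by the LAMP2A signal. Similar ratios in the two pulldowns would suggest, roughly, that LAMP2A explains everything. If capture is mixed, repeat in an exon 9A knockout, verifying LAMP2B and both partners in the input. Claim the complex only if the bands withstand losing LAMP2A and disappear on losing LAMP2B.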